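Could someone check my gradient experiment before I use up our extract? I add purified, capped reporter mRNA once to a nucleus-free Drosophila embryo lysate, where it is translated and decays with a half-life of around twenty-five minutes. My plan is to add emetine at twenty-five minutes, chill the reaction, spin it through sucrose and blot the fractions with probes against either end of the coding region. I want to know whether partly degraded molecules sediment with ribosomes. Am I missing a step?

Your plan is fine as it stands. An extra step is useful in living cells that are still transcribing the reporter. There, newly made RNA keeps topping up the intact pool and dwarfs the intermediates, so you would give actinomycin D for roughly a half-life and only then add emetine.

You pipette in purified RNA once, and nothing in your tube replenishes it. Your chosen time already catches that population about halfway through its disappearance. A transcription inhibitor would contribute nothing.

Go ahead and arrest elongation at twenty-five minutes, fractionate on 15–40% sucrose, and hybridize the two probes separately. Degradation trailing ribosomes in the 5′ to 3′ direction predicts shorter molecules in the polysome region that light up with the 3′ probe alone. Run some input RNA beside them to mark the intact size and expose any breakage in your stock.

Heavy sedimentation can also come from other complexes, so set up a second reaction with harringtonine replacing emetine. RNA carried by elongating ribosomes should shift toward the top of the gradient after they run off.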